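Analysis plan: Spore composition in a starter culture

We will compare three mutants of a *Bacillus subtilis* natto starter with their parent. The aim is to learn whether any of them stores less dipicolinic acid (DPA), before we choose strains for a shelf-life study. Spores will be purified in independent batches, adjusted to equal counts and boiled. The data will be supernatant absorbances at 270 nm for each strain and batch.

A hasty comparison of boiled readings could pass a deficient mutant as normal by counting other absorbing material as DPA. This happens with nearly DPA-free *Clostridium difficile* mutants. It is not established for *B. subtilis* or for partial defects, but the control costs only one aliquot per batch, so we will include it.

Every batch, including the parent's, will supply two aliquots of about 2 × 10^7 spores in 1 ml of buffer. One will be boiled and one held at 37°C, both for an hour. After pelleting, we will tabulate each supernatant's A270 and the rise, defined as boiled minus unboiled within that batch.

If unboiled values are low and a mutant's rise is about as large as the parent's, we will conclude that this background is not concealing a defect.

For any other pattern, we will test the same supernatants by terbium fluorescence. We will combine 10 µl with 115 µl of 1 mM Tris and 150 mM NaCl, with and without 800 µM terbium chloride, wait 15 minutes, and read at 545 nm with excitation at 270 nm. That mutant will then be classified by its terbium-dependent signal relative to the parent's.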